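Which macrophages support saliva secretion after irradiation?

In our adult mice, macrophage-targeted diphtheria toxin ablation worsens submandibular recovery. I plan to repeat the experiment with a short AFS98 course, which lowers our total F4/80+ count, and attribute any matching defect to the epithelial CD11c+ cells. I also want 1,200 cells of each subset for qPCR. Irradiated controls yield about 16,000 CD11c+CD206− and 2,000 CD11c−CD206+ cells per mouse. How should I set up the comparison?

Your attribution works only if the antibody leaves the CD206+ population largely in place. If it removes both, you have two broad depletions, and matching defects cannot tell the subsets apart. The F4/80 total won't settle this, because it would drop steeply either way.

Although both subsets depend on CSF1R during development, short blockade can affect them differently. CD11c+ loss is marked, but the fate of CD206+ cells runs from relative preservation to substantial loss depending on the lab. The explanation hasn't been tested, so verify your own conditions in this order.

1. Take separate baselines from age-matched mice without antibody. Your irradiated controls are suitable if the harvest day matches.

2. Reserve enough animals for severe loss of both subsets. A retention of 0.05 is a cautious placeholder.

3. Multiply that by each baseline, giving 800 and 100 cells. Mice per qPCR replicate equals cells needed × safety factor ÷ treated yield, rounded up. A factor of 1.5 gives three and eighteen, so reserve the higher number.

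4. Before committing the main cohort, run a few antibody and isotype animals with your real irradiation, dose, route, sex and timing. Work out each retention from absolute cells per gland, as frequencies can rise even in a shrinking population. Redo step 3. Were CD206+ retention 0.7 with CD11c+ retention unchanged, the CD11c+ cells would limit you, at three mice.

5. Look at sections costained for IBA1 and CD163. Digestion may release CD206+ cells poorly, so flow alone cannot establish their fate.

If counts and images both show sparing, compare secretion under blockade and ablation, each against its own control. A shared defect then implicates CD11c+ cells. It doesn't exclude a CD206+ contribution, and those survivors may be transcriptionally changed. Recheck sparing if you extend the dosing.

If both subsets fall, you can report an effect of macrophage depletion, but this regimen cannot assign it to one subset.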